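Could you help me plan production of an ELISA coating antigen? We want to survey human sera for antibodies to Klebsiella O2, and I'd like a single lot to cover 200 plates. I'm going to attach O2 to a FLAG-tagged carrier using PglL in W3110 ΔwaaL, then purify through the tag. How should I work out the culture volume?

Find out what share of the carrier bears O2 before choosing a volume. Tag purification also collects bare carrier, so a good protein yield could give you very little O2 on the plates.

Induce a small culture and a control without PglL. Blot whole-cell lysates with anti-FLAG, avoiding saturation. Conversion is the signal in the ladder above the unmodified band divided by all carrier signal. If the ladder holds most of it, stay with your strain, as a waaL deletion is all that some systems need.

If conversion is poor, check that the cells make O2, for example with an O2-specific antibody. Provided they do, remove the five genes from wbbH through wbbL by lambda Red recombination. These remnants look harmless because K-12 makes no O-antigen, yet they suppress glycosylation with PglL and O2. Their removal can take conversion from around 10% to around 90%.

Evidence for higher total sugar yield is only anecdotal, so measure both conversion and yield per litre in mutant and parent. Size your lot from whichever performs better.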